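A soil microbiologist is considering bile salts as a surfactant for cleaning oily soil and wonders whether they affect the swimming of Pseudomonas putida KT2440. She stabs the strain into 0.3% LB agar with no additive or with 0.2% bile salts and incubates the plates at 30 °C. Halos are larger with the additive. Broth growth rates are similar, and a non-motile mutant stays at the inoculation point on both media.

**Question 1. Do her controls establish that the bacteria swim better?**

No. Bile salts can make 0.3% agar softer, even at 0.1%, and a softer gel should let the same swimmers advance faster. This could account for the entire increase or even mask slower swimming. Neither stabbing nor growth measurements test the gel, and a non-motile mutant may stay put in either medium. For now she should report increased spreading of unresolved cause.

**Question 2. How can she make the plate comparison fairer?**

The evidence for softening is qualitative and rests on one bile preparation, so she must check her own. She should pour uninoculated bile plates at 3.0, 3.5, 4.0 and 4.5 g agar per litre beside bile-free 0.3% controls, then measure how far identical small beads sink in a fixed time at 30 °C. If bile leaves firmness unchanged, no adjustment is needed.

Otherwise, she picks the bile recipe nearest the control in firmness. Choosing by halo size would cancel the effect she seeks. Because equally firm gels can have different pores, she also assays neighbouring agar concentrations with and without bile and plots expansion rate against firmness. If both media fall on one curve, softening may suffice as an explanation. Separation at comparable firmness supports a biological effect.

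**Question 3. Which experiments keep bile out of the gel altogether, and which counts most?**

She can grow cultures to mid-log phase with and without bile, wash them gently, transfer them straight to identical bile-free plates and take early readings. A difference then points to the cells. Finding none is inconclusive, because the response may wear off after washing.

She should also film cells grown and kept in broth with or without bile, scoring the fraction moving and their path length per unit time. This deserves the most weight, since the cells remain exposed and agar plays no part.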